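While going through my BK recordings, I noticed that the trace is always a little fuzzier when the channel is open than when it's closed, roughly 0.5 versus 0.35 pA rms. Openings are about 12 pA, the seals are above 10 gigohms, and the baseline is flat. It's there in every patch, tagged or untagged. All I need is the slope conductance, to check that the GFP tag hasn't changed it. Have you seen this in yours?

I have no recordings of my own, but this is ordinary open-channel noise, well known in BK. Ion flow adds shot noise, and flickers too brief to resolve add more. It appears with both constructs and is tiny beside a 12 pA opening, so go ahead with the measurement.

1. Record at five or six voltages, using identical solutions and filtering for both constructs.
2. Take amplitudes from the histogram peak separation or from long, flat openings, since filtering truncates brief ones.
3. Fit each patch's slope over the linear range, then compare about five patches per construct, reporting the difference with its confidence interval.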